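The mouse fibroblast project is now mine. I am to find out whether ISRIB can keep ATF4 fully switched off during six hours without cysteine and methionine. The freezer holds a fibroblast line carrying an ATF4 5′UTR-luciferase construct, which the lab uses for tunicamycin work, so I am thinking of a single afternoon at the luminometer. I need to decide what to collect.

I should blot endogenous ATF4 in these fibroblasts at six hours. In HEK293T cells lacking cysteine and methionine, ISRIB erases the small reporter response yet leaves some induced protein, although it shuts down both under ER stress. Whether mouse fibroblasts do the same is open, but a good record with tunicamycin can't settle it.

I'll collect fed, starved and tunicamycin lysates, each with and without ISRIB. Losing the tunicamycin response will tell me the compound works. I'll write "fully off" only if starvation clearly raises the band and ISRIB holds it at baseline.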